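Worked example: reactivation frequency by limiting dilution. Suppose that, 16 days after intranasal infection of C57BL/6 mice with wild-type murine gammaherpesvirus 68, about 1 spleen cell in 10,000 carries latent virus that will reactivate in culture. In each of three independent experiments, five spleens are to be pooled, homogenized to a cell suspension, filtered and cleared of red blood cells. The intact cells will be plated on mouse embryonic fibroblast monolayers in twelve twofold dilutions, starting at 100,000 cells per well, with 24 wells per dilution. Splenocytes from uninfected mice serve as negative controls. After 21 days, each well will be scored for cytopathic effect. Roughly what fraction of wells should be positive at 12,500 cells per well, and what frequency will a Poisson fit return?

Cytopathic effect looks the same whether virus reactivated in culture or was already infectious at harvest, and plating mechanically disrupted cells in parallel would distinguish the two. To distort this estimate, however, preformed virus would have to seed a substantial share of the positive wells. By day 16, immunocompetent mice have largely cleared productive wild-type infection and splenic latency is near its peak, so that contribution is negligible.

At 12,500 cells per well, the mean is 1.25 reactivating cells, and the positive fraction is 1 − exp(−1.25), or about 71%, roughly 17 of 24 wells. The fit will cross 63.2% positive near 10,000 cells per well, returning about 1 in 10,000.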